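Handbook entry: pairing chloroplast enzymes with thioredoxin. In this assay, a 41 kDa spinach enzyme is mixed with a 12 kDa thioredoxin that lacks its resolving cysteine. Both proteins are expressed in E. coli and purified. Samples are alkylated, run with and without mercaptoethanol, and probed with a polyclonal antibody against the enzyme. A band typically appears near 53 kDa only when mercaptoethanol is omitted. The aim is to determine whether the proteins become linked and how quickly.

Both proteins were purified from E. coli, so the mixture contains no Rubisco. In total leaf extracts, its large subunit can give extra nonspecific signal at 50–55 kDa when reductant is omitted, imitating a complex. That cannot happen here, so treat the band as the expected mixed disulfide and proceed normally.

1. Run each protein alone beside the mixture. A linked pair should require both components.
2. Take samples at intervals and alkylate them immediately, because free thiols can keep reacting during handling.
3. Divide each sample into reduced and unreduced portions. Reduction should remove the 53 kDa band and restore the monomer if a disulfide holds the pair together.
4. Leave empty lanes between the two sets, since mercaptoethanol can diffuse into neighboring samples.
5. Probe a duplicate blot for thioredoxin. Detection with both antibodies confirms that both proteins are in the band.
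6. Plot complex signal and remaining monomer against time, using unsaturated exposures. Follow both, because the two forms may transfer and bind antibody differently.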